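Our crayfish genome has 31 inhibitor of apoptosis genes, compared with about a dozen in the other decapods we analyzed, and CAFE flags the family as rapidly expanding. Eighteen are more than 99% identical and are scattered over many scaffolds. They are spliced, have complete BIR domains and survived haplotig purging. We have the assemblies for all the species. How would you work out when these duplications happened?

Sets like this arise through recent duplication, gene conversion, retained haplotypes or repeated integration of a large DNA virus carrying a host-like gene. Splicing and intact domains fit all four, so identify the repeated unit before dating anything.

Screen the eighteen loci against endogenous viruses and repeats, and align their surroundings. If they share neighboring genes, gather BLASTN matches and extend their consensus to both ends, possibly over hundreds of kilobases, with about three loci supporting each stretch. Annotate it, including spliced genes, using protein and profile searches for viral polymerase, capsid and envelope genes.

Map it back with a cutoff suited to the identity distribution. Estimate its copies as nonoverlapping matched length divided by consensus length, and compare with half the element-host junction count. Roughly eighteen viral copies could account for your entire clade, but verify each gene's position.

Screen the other decapods too. Set viral copies and unresolved fragments aside, check the rest for allelism and rerun CAFE. Date only the host duplications that remain.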